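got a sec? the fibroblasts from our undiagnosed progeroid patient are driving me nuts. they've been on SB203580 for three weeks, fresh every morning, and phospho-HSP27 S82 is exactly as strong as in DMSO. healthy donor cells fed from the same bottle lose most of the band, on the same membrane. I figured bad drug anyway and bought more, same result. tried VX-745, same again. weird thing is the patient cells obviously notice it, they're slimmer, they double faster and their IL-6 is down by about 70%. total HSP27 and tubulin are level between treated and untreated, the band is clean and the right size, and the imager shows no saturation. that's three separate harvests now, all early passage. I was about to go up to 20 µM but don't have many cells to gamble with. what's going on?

Most likely the drugs are working and another kinase is maintaining Ser82. In Rothmund-Thomson fibroblasts, this band can persist with p38 blocked even though it falls in healthy cells. Yours may behave similarly, though that isn't diagnostic. The growth, shape and IL-6 changes all suggest p38 is inhibited, so skip 20 µM, which would mainly add off-target effects.

Start with leftover lysates, which cost no cells. Blot for total MK2, p38's direct substrate, resolving 45 to 50 kDa well. If DMSO gives a doublet and the drug removes the upper, activated band, p38 is blocked, and that should be your readout from now on. No doublet in DMSO is inconclusive, so try phospho-MK2 Thr334.

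Why Ser82 persists is uncertain, but I'd consider these, in order:

- PKD, downstream of PKC, phosphorylates Ser82 directly and is my first choice. Akt and RSK are weaker candidates.
- Slow dephosphorylation, perhaps from low PP2A activity, could let a little kinase activity sustain the band.
- If activated MK2 persists too, p38 signalling could be rebounding between feeds. Try harvesting 2 hours after dosing.

To pursue the cause, blot for HSP27 phospho-Ser78 and phospho-PKD Ser916 (Ser910 in human). Then give four small wells DMSO, VX-745, the PKD inhibitor CRT0066101 (about 2 µM), or both drugs for 2 hours, and lyse directly in sample buffer. Loss with CRT0066101 implicates PKD, while loss only with both suggests redundant inputs. If nothing shifts, try Akt and RSK inhibitors before chasing phosphatases.

Freeze some untreated early passage cells now. If this holds against a second healthy donor, it could help prioritise variants in the patient's exome.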